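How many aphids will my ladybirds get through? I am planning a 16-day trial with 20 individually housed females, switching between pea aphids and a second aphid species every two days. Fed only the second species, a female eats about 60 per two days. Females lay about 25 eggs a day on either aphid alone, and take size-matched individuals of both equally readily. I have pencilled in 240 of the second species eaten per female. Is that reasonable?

Yes, 240 is a sensible estimate. Four periods with that aphid, at 60 per period, give 240 per female and 4,800 for the trial.

This calculation can fail when the alternate food is much richer than the test prey. A small predatory bug that has just had two days of moth eggs can largely wait out two days with poor prey, apparently on its reserves. It may then eat only a third as many as a bug that never gets anything better. The warning sign is a large difference in fecundity between the two foods given alone.

Your females lay equally well on both aphids and accept both equally. They should therefore enter each period about as hungry as the females that supplied your baseline, and you have no reason to discount it.

Offer a surplus, perhaps 90 per period, and rear for that number: 90 × 4 × 20 = 7,200, plus some for predator-free dishes. Count survivors at each change, and use those dishes to correct for escapes and natural deaths as usual.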